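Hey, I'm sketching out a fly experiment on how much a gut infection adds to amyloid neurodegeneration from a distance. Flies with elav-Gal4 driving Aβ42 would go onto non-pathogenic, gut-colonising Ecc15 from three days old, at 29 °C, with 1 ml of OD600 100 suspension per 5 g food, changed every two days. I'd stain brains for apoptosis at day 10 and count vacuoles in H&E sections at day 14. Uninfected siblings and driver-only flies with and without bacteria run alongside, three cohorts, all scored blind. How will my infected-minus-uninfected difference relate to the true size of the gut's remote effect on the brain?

Your difference should be a fair estimate of the gut infection's remote effect at that dose and those time points, within the noise across cohorts.

The thing that could inflate it is Ecc15 escaping the gut and infecting the brain itself. For that to matter, live bacteria would have to cross the peritrophic matrix and gut epithelium, survive phagocytes and antimicrobial peptides in the haemolymph, and then pass the glial blood-brain barrier, in enough flies to shift your averages. That's unlikely here. OD600 100 sounds heavy, but dense suspensions are normal for oral Ecc15, and adults with intact immunity contain it in the gut and repair the epithelial damage. Gross barrier failure is mainly a feature of old or dying flies. Yours are still fairly young at sampling, even allowing for faster ageing at 29 °C, and elav-Gal4 targets Aβ42 to neurons, so you aren't directly impairing the epithelium or immune cells. Any immune signals or bacterial fragments travelling from the gut are part of the remote effect you want to measure.

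Your uninfected siblings share the genotype, age and temperature, and blind scoring protects the counts. Take infected minus uninfected in the Aβ42 flies as the total added damage, for apoptosis at day 10 and vacuoles at day 14. Then subtract the corresponding driver-only difference to see how much of that addition depends on amyloid. I'd run it as planned.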